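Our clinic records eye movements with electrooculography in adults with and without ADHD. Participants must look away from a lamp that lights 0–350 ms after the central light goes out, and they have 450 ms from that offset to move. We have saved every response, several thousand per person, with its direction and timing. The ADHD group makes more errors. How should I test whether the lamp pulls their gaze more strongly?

Comparing overall error rates is customary, but it confounds reflexive capture, forgetting the rule and when people move. Keep even the fastest responses, and plot each person's accuracy against time from lamp onset to saccade onset. Expect chance performance, a dip near 100 ms, and then recovery. Compare the dip below 50% and, chiefly, the time at which accuracy climbs to 75%. Estimate lapses only where each group levels off, extending the deadline if necessary. Laboratories disagree on this pattern, so verify it in your recordings.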